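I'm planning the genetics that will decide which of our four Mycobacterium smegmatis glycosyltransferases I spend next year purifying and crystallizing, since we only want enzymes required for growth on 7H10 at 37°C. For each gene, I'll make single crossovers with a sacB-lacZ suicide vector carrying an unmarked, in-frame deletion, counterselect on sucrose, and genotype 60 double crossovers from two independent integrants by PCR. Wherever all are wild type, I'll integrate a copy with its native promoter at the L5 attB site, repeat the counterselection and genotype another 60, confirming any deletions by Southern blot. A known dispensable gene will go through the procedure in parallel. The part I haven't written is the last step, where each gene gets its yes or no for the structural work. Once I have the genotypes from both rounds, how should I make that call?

A confirmed deletion in the first round is the easy case. If that strain grows on 7H10 at 37°C, the gene gets a no. The harder case is sixty wild types followed by deletions that appear only once the second copy is present.

That pattern rules out a good deal. Sixty wild types would be unlikely if deletions made up even five percent of recoverable colonies. Lopsided recombination could still cause it, but the same bias should persist in the complemented strain, so plentiful deletions there answer that objection. One or two would not. The in-frame design and rescue from attB make polarity unlikely, two integrants guard against an odd founder, and the Southern confirms the locus.

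But every colony you genotype has had to grow on sucrose, and become large enough to pick alongside wild type. These are glycosyltransferases, and losing one may well weaken the envelope. A mutant could grow on ordinary 7H10 yet fail under the osmotic load of sucrose, or come up so late that you never pick it. The attB copy would rescue either defect, giving exactly the pattern you would expect from an essential gene. Your dispensable control shows that the procedure works, but it need not share that fragility. I can't say this will affect any of your four, but it is plausible enough that I wouldn't stake a year on those genotypes alone.

Fortunately, the second round gives you the strain you need to settle it. An incoming L5 vector with a different marker can replace the resident one, so you can remove the only working copy without using sucrose.

Make the call on that swap. Transform each complemented deletion with an empty vector and, in parallel, one carrying the gene, then select on 7H10 at 37°C. Keep the plates for two to three weeks to catch slow growers, and check survivors by PCR, since some may retain the gene. Say yes when the gene-bearing vector swaps readily and the empty one yields no colonies lacking the gene, a result I would trust. Say no when such colonies arise readily and regrow. A gene that gave no deletions in either round remains unresolved and stays off the purification list.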